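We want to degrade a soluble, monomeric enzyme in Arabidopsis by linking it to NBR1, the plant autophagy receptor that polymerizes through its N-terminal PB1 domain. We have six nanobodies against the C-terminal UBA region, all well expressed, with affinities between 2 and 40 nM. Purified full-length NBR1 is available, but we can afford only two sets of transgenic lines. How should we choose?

**Best answer:** You are recruiting a protein whose usefulness depends on its assembly, using binders characterized only by epitope, affinity and expression. None of those tells you whether the assembly survives, since binding at one end of a subunit can disturb polymerization governed by the other.

Your enzyme cannot cluster receptors itself, so NBR1 would have to supply the concentration needed for capture. Choosing on affinity could give you two sets of plants that bind the enzyme well and never clear it.

The precedent is mammalian p62. One UBA nanobody dismantles its oligomers with PB1 intact, and the resulting degrader works only on densely assembled cargo. Nobody knows how it does so, and NBR1 may behave differently, so screen all six.

Run NBR1 by size exclusion alone and with each nanobody, in excess over subunits and well above its dissociation constant. Include a verified assembly-defective PB1 mutant, and check fractions across the whole run on gels. Set aside any binder that moves full-length NBR1 later, toward the mutant. Make your lines from two that co-elute with NBR1 at its original position.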